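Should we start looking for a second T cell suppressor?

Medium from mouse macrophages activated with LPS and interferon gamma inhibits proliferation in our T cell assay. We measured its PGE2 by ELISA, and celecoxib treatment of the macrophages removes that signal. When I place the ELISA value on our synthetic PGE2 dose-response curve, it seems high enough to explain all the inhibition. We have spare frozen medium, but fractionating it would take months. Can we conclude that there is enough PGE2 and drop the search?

Your dose-response curve was made with pure PGE2, whereas the value you placed on it came from an antibody exposed to a mixture of macrophage lipids. Such readings can be notably high, probably because other cyclooxygenase products contribute. An inflated value could make PGE2 look sufficient and hide a second suppressor. Celecoxib cannot exclude this, because it suppresses the related lipids as well.

Before deciding, get the concentration by isotope-dilution LC-MS/MS.

Use cell-free medium that was snap-frozen at collection, saving paired portions for ELISA. Put a known 2–3 ng of PGE2-d4 into each 1 mL first, to account for extraction losses. Extract successively with acidified isopropanol plus hexane, hexane alone, and chloroform plus methanol. Dry the pooled organic phases and take them up in 100 µL methanol.

Have the facility run a C18 separation with negative-mode detection at m/z 351.2→271.1 for PGE2 and 355.2→275.1 for the internal standard. PGD2 gives the same transition as PGE2, so authentic standards must show two resolved peaks. A usable peak needs at least seven points and a signal-to-noise ratio of at least five. Read nanograms from the PGE2/PGE2-d4 area ratio against standards run alongside, and divide by the original volume. Each ng/mL is 2.84 nM. Verify the run with medium blanks and known PGE2 additions.

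Now test that concentration on your T cells, allowing for the medium's dilution in the assay. If it inhibits as strongly as the medium does, there is enough PGE2 to explain the effect. If it falls clearly short, keep searching.

Experience with these kits is mixed, so check yours by calculating ELISA divided by LC-MS/MS for each pair. A ratio near one supports it for these cells and this treatment only.

Without mass spectrometry, label your result immunoreactive prostaglandins and regard it as a likely ceiling. Threefold dilutions of synthetic PGE2 spanning a hundredfold range below it will show how much your conclusion depends on that number, though they won't establish a matched dose.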